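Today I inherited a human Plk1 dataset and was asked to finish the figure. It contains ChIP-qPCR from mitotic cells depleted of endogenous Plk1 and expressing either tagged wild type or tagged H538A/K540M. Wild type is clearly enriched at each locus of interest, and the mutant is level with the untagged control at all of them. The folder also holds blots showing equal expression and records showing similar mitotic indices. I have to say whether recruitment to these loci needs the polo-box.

H538A/K540M changes only the phosphate pincer, so I should consider whether it is a strong enough test. Such alleles can understate docking: the yeast Cdc5 equivalent holds on to half or more of its signal at cohesin sites, whereas cleft mutants lose nearly all of it. If I had substantial signal left to explain, I would build a cleft mutant before interpreting it.

Here, though, the mutant is already at background. A stronger allele has nothing more to remove, so the pincer substitutions suffice for these loci and I can use the standard analysis.

I will take the ChIP/input values, work out (mutant − untagged)/(wild type − untagged) locus by locus, and plot the individual replicates. The blots and mitotic indices belong alongside, since they show that neither lower expression nor a poorer arrest explains the loss. My legend will say that recruitment requires the phosphate-binding residues of the polo-box. Naming the phosphorylated partner would take separate experiments, but this figure needs no new construct.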